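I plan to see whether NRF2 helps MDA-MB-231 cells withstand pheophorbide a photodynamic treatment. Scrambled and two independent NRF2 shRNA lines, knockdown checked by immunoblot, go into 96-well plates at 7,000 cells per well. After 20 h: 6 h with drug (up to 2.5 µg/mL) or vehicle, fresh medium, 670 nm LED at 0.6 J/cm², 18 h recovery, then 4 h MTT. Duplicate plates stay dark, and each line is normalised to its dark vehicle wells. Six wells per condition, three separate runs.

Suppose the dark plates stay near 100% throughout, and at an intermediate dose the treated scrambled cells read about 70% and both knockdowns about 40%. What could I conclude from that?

Normalising each line to its own dark vehicle wells cancels any constant difference in cell number or MTT reduction per cell. That matters because NRF2 influences both growth and reducing metabolism. What would not cancel is a treatment-specific fall in MTT reduction among living knockdown cells. To explain your whole gap, they would have to reduce about 40% less dye per cell, relative to controls, a full 18 hours after illumination. Some contribution is possible, but it would itself indicate greater injury, so it affects whether you can say "killed" more than whether you can say "sensitised".

The more important difference is how much photosensitiser each line contains when the light comes on. Pheophorbide a is a well-established substrate of the efflux pump ABCG2, and NRF2 promotes ABCG2 expression. Your knockdowns could retain more drug and receive a larger photochemical dose from the same light. The dark plates cannot reveal this, because the extra drug is harmless without illumination, and both hairpins would share the effect. On a simple exponential survival curve, moving from 70% to 40% takes roughly 2.5 times the dose, and a curve with a shoulder needs less. ABCG2 expression is modest in these cells, so efflux may not explain everything, but it could plausibly explain a substantial part.

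You could conclude that NRF2 helps these cells withstand pheophorbide a photodynamic treatment, as measured by MTT. Agreement between two hairpins and the absence of dark toxicity support that well. You could not yet attribute the protection to antioxidant defence. To separate the mechanisms, measure cellular pheophorbide fluorescence at the time of illumination and repeat with the ABCG2 inhibitor Ko143. A gap that closes when loading is equalised points to efflux, while one that persists points to better tolerance of the damage.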